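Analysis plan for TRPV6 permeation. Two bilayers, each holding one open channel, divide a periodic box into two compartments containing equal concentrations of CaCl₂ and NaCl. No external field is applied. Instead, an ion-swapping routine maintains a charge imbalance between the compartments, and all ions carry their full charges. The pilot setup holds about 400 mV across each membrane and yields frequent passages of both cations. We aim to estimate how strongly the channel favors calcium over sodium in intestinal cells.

The 400 mV sustained by the charge imbalance is several times a cell's membrane potential, and it drives ions just as an applied field would. Where selectivity relies on bound calcium obstructing sodium, such a drive can shrink the simulated preference, potentially more than tenfold. Pilot counts therefore cannot stand in for the cellular ratio.

We will reduce the imbalance until the average potential, obtained by integrating the charge density twice with Poisson's equation, is about 100 mV or less. If a single charge step is too coarse, we will enlarge the membrane area. Longer runs and more replicates will replace the lost events. Only the channel experiencing an inward drive will contribute to the main estimate.

Each voltage will have its own crossing ratio and counting interval, and comparisons with other simulations will use matching voltages. Evidence on where the preference fades is thin, and the threshold may vary with channel and force field. We will therefore check our own model at each voltage by comparing sodium conductance and filter occupancy with and without calcium.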